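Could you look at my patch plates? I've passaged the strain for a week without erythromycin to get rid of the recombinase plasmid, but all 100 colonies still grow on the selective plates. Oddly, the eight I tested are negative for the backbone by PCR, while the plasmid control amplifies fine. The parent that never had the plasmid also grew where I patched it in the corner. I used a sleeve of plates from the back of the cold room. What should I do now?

Your plates are almost certainly not selecting, since the parent that never had the plasmid grew too. The erythromycin may have degraded, been left out or been added to agar that was too hot. Your eight PCR-negative colonies are probably already cured, so stop passaging and freeze them now.

Pour fresh plates at your usual concentration from a new erythromycin stock, adding it once the agar has cooled to about 50 to 55 °C. Patch the eight and another 20 or so onto selective and then plain agar, including the parent and a known plasmid carrier. Use very little inoculum, because heavy patches can give background growth. Only the carrier and any uncured clones should grow on erythromycin.

Meanwhile, run a chromosomal PCR on the same eight templates, since a purified plasmid control doesn't show that your colony lysates amplify. Streak two or three sensitive, backbone-negative clones to single colonies, confirm the recombination you wanted, and make final stocks.

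If the parent also grows on fresh plates, check the concentration and test it again from the freezer, as it may be contaminated or already resistant. In that case, rely on PCR for the backbone and recombinase gene. Discard the old sleeve, and warn anyone else who has used that batch.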